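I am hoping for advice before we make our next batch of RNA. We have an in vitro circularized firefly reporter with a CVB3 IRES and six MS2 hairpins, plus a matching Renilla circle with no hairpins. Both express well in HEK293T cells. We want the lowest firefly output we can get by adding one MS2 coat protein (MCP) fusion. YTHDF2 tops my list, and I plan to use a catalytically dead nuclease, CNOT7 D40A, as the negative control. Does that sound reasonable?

I would change both choices. Lead with MCP-CNOT7 and MCP-DCP1A, which can each lower synthetic-circle output by over 90% although there is no tail or cap. YTHDF2 is likely to remove less than half, judging roughly from plasmid-derived circles. Catalysis is a poor predictor here: DCP2 cannot be assumed to replace DCP1A, and D40A still represses. Using D40A as your baseline would hide real repression, so use Flag-MCP.

Treat the circles with RNase R and inspect them on a gel. Plate 20,000 cells per well in 96-well format, then add 100 ng of RNA the following day, with capped, tailed effector mRNA, firefly circle and Renilla circle at 6:1:1.

After 48 hours, calculate remaining output as (firefly/Renilla with effector) divided by (firefly/Renilla with Flag-MCP). Expect around 0.1 or lower. That expectation rests on a single reporter system, so verify it with your construct, including hairpin-free firefly wells and a check that raw Renilla holds steady. Then titrate the better effector downward. Call the effect repression unless junction-spanning RT-qPCR shows loss of the circle.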